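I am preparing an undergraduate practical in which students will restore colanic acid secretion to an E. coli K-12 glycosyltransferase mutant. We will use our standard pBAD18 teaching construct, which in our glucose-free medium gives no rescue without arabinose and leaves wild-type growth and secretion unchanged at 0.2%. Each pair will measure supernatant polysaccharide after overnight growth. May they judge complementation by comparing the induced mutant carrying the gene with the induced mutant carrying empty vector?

Yes. That comparison misleads when a plasmid rescues without arabinose and induction then depresses secretion, as happens with EAMY_2231 of Erwinia amylovora. Your construct gives no uninduced rescue and does no harm when induced, so only the induced culture tests the expressed gene.

Have students grow both strains with 0.2% (w/v) arabinose alongside a wild-type reference, harvest them together, and divide polysaccharide by cell density. They should score reproducible recovery over the empty-vector mutant as complementation. Run the practical as planned.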